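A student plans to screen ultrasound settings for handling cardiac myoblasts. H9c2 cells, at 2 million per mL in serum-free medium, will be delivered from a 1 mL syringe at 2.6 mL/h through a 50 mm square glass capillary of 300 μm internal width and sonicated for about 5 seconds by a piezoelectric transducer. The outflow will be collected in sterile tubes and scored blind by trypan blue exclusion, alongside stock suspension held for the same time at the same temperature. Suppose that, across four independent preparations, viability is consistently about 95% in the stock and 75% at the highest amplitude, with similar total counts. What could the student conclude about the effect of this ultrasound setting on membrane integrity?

The stock matches the sample for time in serum-free medium and for dye exposure, but it never passes through the syringe and capillary. Could that passage alone explain a 20-point loss? The mean velocity is about 8 mm/s, giving a wall shear stress of roughly 0.2 Pa for a few seconds. Acute membrane rupture generally requires stresses orders of magnitude higher, and the bore is some fifteen to twenty cell diameters wide. Brief contact with clean glass and ordinary syringe materials is also unlikely to injure a fifth of the cells.

Cells can settle in the syringe or stick to glass without serum, which could enrich the outflow for dead ones. However, turning 5% stained cells into 25% by selection would require losing about 80% of the cells. The similar total counts exclude this and also argue against extensive fragmentation.

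The transducer can supply heat as well as sound. Damage within five seconds would require temperatures of roughly 55 °C or more, and nothing stated indicates such heating. A capillary temperature reading would be needed before calling the damage specifically mechanical, but the observed effect of running this setting does not depend on that distinction.

The student can reasonably conclude that this setting compromises membrane integrity in an additional 20% or so of cells at the time of scoring, making it unsuitable for gentle handling. A zero-amplitude passage in the screen should confirm this by reading close to 95%. Dye uptake alone does not establish how many cells ultimately die.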